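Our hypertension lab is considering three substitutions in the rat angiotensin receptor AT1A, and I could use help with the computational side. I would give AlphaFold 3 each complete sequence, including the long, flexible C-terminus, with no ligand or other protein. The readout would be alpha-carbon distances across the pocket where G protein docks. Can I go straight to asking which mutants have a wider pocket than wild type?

Find out where the C-terminus lands first. In human PAR1 modeled without partners, AlphaFold 3 frequently tucks the disordered tail into the equivalent pocket. That isn't established for AT1A, but if it carries over, an apparently open mutant could be one whose pocket holds its own tail.

View roughly 25 models of each variant, wild type included, and tally the occupied pockets. Should all be clear, retain the complete sequences and look again when you have 100 models apiece.

If tails do enter, the first thing to try is a new prediction with the same seeds and a sequence stopping just past helix 8, the short helix after the seventh membrane span. Choose that position from AT1A itself. Verify that the helix survives and that moving the cut slightly changes little. Trimming existing coordinate files would leave every width as it was.

Overlay the long and short inputs' width distributions, noting the fraction of narrow pockets. Agreement that persists at 100 models lets you use either. A shift in any variant means you should shorten all four identically and report that shift.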